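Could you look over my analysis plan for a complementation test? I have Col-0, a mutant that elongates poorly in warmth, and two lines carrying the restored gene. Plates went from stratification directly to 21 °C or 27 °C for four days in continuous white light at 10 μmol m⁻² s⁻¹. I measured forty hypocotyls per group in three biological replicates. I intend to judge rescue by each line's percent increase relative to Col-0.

Your plan is sound. Starting warmth at germination without long nights becomes troublesome in brighter white light, which leaves wild type with too little response to judge rescue against. At your intensity of 10, Col-0 should more than double in length, so no redesign is needed.

Work out 100 × (L27 − L21)/L21 from each line's mean lengths within each replicate. Divide by the matching Col-0 figure, and present the ratios with their spread and the raw lengths. Rescue is supported if both restored lines approach one and regain wild-type lengths while the mutant stays low.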